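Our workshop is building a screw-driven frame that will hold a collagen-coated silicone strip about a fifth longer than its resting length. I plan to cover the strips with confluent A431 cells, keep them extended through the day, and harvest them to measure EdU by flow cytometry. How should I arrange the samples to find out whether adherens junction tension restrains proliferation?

Include extended and resting strips with a focal adhesion kinase (FAK) inhibitor, added beforehand and maintained throughout, beside a vehicle pair. In these cells, stretch alone shows no clear proliferation change, while stretch under inhibition gives a junction-dependent reduction. Growth promotion by stretch-activated FAK probably conceals it, and cytometry records the same net outcome as imaging. Since labs obtain different results, check whether your extended-to-resting ratio of EdU-positive fractions is lower with inhibitor. Then see whether α-catenin knockdown, compared with control knockdown, removes the reduction under identical inhibition.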